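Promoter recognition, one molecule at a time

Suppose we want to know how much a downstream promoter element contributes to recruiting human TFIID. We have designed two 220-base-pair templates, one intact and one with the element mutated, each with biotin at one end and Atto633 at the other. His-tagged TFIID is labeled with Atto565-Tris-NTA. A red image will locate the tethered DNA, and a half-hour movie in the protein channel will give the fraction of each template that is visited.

Build a restriction site into the labeled primer, and cut the dye off after mapping but before adding TFIID. Atto633 has been reported to interact with Atto565-Tris-NTA, so a protein can appear at a promoter merely because the labels stick together. Background measured away from DNA misses these events. Moving the dye farther from the promoter leaves it accessible, and bleaching leaves its remnants attached.

For a true bound fraction p and an independent artifact fraction a, the observed fraction is p + (1 − p)a. If a were 0.2, true values of 40% and 10% would read as 52% and 28%, reducing a fourfold preference to less than twofold. False events would also contaminate dwell times.

Place an NdeI site about six bases from the labeled primer's 5′ end, so that roughly ten nucleotides leave with the dye. Check that both templates are cut only there and that the biotinylated piece retains the full TFIID footprint with flanking DNA. In a pilot with a no-enzyme control, find the enzyme amount and time at which spot loss levels off, aiming for about 95% removal. Stain a spare digested chamber to verify that the templates stay tethered.

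For the measurement, load and map the templates sequentially in one field, recording fiducial beads and keeping illumination low. Digest with the lasers off and the stage untouched. Flush away enzyme, fragments, and digestion buffer, then reimage, correct drift, and discard positions that remain red. Start the movie, inject TFIID, and score against the stored coordinates. Set the colocalization radius from your measured offsets; precise registration can allow about 40 nm.

Evidence for the attraction is qualitative and limited to one dye pair on one surface, and persistence after bleaching has not been demonstrated. Test cut and uncut mutant DNA with both labeled TFIID and free label, and drop the digestion if they agree.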